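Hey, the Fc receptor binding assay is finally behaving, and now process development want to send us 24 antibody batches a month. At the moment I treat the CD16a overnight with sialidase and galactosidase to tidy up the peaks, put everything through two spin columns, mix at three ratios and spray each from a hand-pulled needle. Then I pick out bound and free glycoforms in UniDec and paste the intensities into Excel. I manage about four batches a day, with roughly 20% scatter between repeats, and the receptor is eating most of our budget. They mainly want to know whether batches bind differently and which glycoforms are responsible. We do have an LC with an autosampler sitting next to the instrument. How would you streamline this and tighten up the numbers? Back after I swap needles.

I'd move to CD16a affinity chromatography coupled to native MS on that LC. The receptor is immobilized and reused, the autosampler replaces the needles, and each antibody glycoform gets its own retention time, with later elution indicating tighter binding. That answers both of their questions without receptor heterogeneity cluttering the spectrum.

- Buy an FcγRIIIa column, or immobilize biotinylated receptor on streptavidin resin, skipping the digestion. Check the allotype and glycosylation, since some commercial columns use an engineered, nonglycosylated receptor that reports fucosylation differences poorly.
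- Start with 10 to 20 µg of antibody and a 20 to 30 minute gradient from 50 mM ammonium acetate near pH 6.8 to dilute acetic acid, staying within the column's pH limits. Divert the early salts to waste, and split the flow if the source needs it.
- Run triplicates in randomized order, with a reference batch every six to eight injections to track column aging. A month's samples should take two to three days, mostly unattended.
- Batch process in UniDec with fixed settings and a glycoform mass list. Report each glycoform's abundance and retention relative to the reference, plus the UV profile. This separates a changed glycoform mixture from the same glycoform binding differently.

Before switching, run three or four batches both ways, including a high-afucosylation sample, and set difference limits from reference repeats across several days. Expect afucosylation to dominate, with a smaller galactose effect. Retention gives a ranking, so confirm important differences by SPR or your titration.

If you keep using trimmed CD16a, check once that it ranks those batches as untreated receptor does, by SPR if the untreated spectrum won't resolve. The receptor's own glycans influence binding, so tidying them with sialidase and galactosidase could change the differences you are measuring. If the two disagree, report from untreated receptor.

If a column isn't feasible and trimming passes that check, digest one large receptor lot, freeze single-use aliquots, and use one ratio giving roughly 30 to 50% bound. Inject through a short SEC column in 150 mM ammonium acetate for automated desalting, after checking that the complex survives, and keep static nanospray if it doesn't. Normalizing bound/free ratios to a common glycoform within each spectrum should remove much of the scatter, and using one ratio cuts receptor use by roughly two thirds.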